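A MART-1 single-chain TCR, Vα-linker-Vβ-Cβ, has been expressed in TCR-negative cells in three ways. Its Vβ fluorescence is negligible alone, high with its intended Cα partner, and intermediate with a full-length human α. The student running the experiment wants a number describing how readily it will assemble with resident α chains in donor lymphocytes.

Fluorescence reflects background plus paired construct, and pairing depends on available α. Lymphocytes contain β, which captures α, so the intermediate signal overstates mispairing. Therefore measure Vβ with α plus a nonparental β from another family. Subtract background and scale to intended assembly:

Index = (with α and β − alone)/(with Cα − alone).

Lower is better, but the index is unvalidated, so compare replicates. Supplying Cα makes Vβ ambiguous, so test that competition using a surface-competent, nonbinding CDR3α mutant. Multimer binding restored by parental α despite β and Cα reveals persistent Vα replacement.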